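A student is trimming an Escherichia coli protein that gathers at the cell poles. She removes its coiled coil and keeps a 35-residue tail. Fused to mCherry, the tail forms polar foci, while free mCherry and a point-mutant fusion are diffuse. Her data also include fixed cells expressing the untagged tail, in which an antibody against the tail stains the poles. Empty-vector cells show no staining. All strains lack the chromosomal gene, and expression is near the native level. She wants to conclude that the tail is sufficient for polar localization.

**1. When can foci from an mCherry fusion overstate what a fragment does alone?**

They can do so when a weakly binding fragment needs to be paired and truncation has removed the domain that paired it. Limited evidence suggests that mCherry self-associates weakly in bacteria, so it could stand in for a missing coiled coil. The free tag and the point mutant would both remain diffuse, because neither has a working targeting sequence. With only those data, she would need to compare a monomeric superfolder GFP fusion with matched dimerizing variants of that GFP.

**2. Could the tag explain the localization in this case?**

No. The untagged tail also reaches the poles, in cells that contain no fluorescent protein to pair it. The blank empty-vector cells show that the antibody signal depends on the tail, and the chromosomal deletion rules out recruitment by a full-length copy. Her ordinary reading is correct, and she has no need to build a series of GFP variants.

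**3. How should she finish the analysis and report it?**

She should quantify the experiment in the usual way. First, she should define a polar focus and apply that definition consistently to samples and their controls. Next, she should score about 100 cells from each of three cultures, dividing cells with polar foci by all cells with signal and keeping live and stained samples separate. Finally, she should present the fractions for each culture beside the control images.

She can then write that the tail is sufficient for polar localization in E. coli at near-native expression. This leaves open whether the tail associates with itself or binds another polar component. Any claim that it performs the whole protein's job would require a separate functional assay.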